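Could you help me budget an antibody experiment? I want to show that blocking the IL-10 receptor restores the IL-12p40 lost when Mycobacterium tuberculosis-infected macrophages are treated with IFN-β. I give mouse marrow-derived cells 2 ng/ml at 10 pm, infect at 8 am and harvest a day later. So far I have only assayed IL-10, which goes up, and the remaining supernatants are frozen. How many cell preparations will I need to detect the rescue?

First establish that there is a loss to rescue. A ten-hour pretreatment is expected to raise IL-12p40 even while raising IL-10. Suppression occurs when IFN-β arrives near infection.

Evidence for this reversal is slim, so assay your frozen samples, then pilot 10 h and 0 h leads, infected and harvested together. Include blocking and isotype antibodies, each with and without IFN-β. Compare treated-to-untreated ratios between antibodies, because blockade raises the baseline.

Calculate your sample size from the simultaneous arm's difference in log ratios and its variation between preparations, allowing for incomplete rescue.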